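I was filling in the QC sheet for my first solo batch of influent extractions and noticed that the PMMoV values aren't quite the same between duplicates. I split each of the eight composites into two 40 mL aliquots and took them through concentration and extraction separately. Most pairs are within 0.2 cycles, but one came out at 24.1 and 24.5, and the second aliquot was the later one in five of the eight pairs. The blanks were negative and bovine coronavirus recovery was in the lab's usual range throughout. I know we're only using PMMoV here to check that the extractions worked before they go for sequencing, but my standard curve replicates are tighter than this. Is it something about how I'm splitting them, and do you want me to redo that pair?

No, there's no need to redo that pair, and nothing here suggests a problem with your splitting. Those are good duplicates. A gap of 0.4 cycles is about a 1.3-fold difference, which is ordinary for two aliquots of influent taken separately through concentration and extraction.

Your standard curve replicates are tighter because they only reflect pipetting and PCR variation on a clean template. Your duplicates also include differences in recovery and in how much solid material landed in each tube. The second aliquot being later in five of eight pairs is what you'd expect by chance, much like five heads in eight coin tosses. Just mix the composite well immediately before each pour, as the solids settle quickly.

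With negative blanks and normal bovine coronavirus recovery, the extractions worked. For future batches, unless the SOP sets its own limit, I'd look more closely at a pair more than about a cycle apart, or a sample running a couple of cycles later than usual for its site. Even then, I'd repeat the qPCR before re-extracting.

Record the values as they are, mark the batch as passing, and send all eight on for sequencing.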